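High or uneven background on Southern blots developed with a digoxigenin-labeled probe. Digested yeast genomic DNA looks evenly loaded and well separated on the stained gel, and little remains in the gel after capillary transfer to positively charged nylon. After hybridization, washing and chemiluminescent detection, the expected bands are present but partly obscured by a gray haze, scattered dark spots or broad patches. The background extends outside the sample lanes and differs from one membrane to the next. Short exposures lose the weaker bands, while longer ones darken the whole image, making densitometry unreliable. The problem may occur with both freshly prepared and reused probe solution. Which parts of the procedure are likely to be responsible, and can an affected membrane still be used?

Background outside the lanes that varies between membranes points mainly to blocking, antibody detection and membrane handling. An affected membrane is usually recoverable.

Broad patches most often come from partial drying or uneven coverage. Keep the membrane wet from prehybridization onward, handle it by the edges with forceps, and agitate it alone in a clean tray with enough liquid to move freely. Spread the substrate evenly between plastic sheets, remove bubbles and excess liquid, and seal the edges.

Gray haze suggests insufficient blocking or washing, or too much antibody. Block for 30 to 60 minutes in fresh, fully dissolved 1% blocking reagent. Use anti-DIG alkaline phosphatase conjugate at 1:10,000 for CSPD or up to 1:20,000 for CDP-Star for 30 minutes, then move to a clean tray and wash at least twice for 15 minutes in maleic acid buffer with 0.3% Tween 20.

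Dark spots are usually antibody aggregates or particles. Spin the antibody for five minutes at about 10,000 rpm and pipette from the surface. Filter the buffers and replace old ones, since microbial phosphatases also generate signal.

Excess probe is the next suspect. Use no more than about 25 ng/mL of random-primed probe, dilute it in warm hybridization buffer before it touches the membrane, and preheat the stringency washes.

To locate the fault, process three blank membrane pieces, one through the whole procedure, one without probe and one with substrate alone. Background only on the first implicates the probe, on the first two the antibody or blocking, and on all three the membrane, substrate or detection buffer. In that last case, try fresh reagents and another membrane lot.

For an existing blot, first wash it longer and reapply substrate. Failing that, rinse in water, strip twice for 15 minutes in 0.2 M NaOH with 0.1% SDS at 37°C, rinse in 2× SSC and reprobe. This works best with alkali-labile DIG and a membrane that has never dried since hybridization. If patches still overlap the bands, use it only qualitatively and repeat the blot for densitometry.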